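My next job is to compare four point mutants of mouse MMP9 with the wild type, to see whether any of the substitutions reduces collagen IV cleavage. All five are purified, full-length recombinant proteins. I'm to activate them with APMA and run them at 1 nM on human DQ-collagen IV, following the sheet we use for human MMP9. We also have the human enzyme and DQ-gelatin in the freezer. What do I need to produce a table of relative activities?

If I rushed this, I could report four inactive mutants from an assay in which wild type gives nothing either. Human MMP9 digests this collagen at 1 nM, but bench experience says to expect no usable signal from the mouse enzyme at that dose, even when it cuts other substrates. I need a wild-type signal before a mutant's lack of one means anything.

First, I'll activate the proteins with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.

Second, I'll put wild-type mouse and human enzymes, each at 1 nM, on both DQ substrates at 25 µg/ml, alongside no-enzyme blanks. I'll follow gelatin for 30 minutes at 485/520 nm and collagen for three hours at 37°C at 495/515 nm.

Third, I'll add a mouse dose whose initial gelatin rate equals or exceeds the human one, and run that on collagen too. My mouse preparation might simply be weaker, so more enzyme is the first thing to try, though it may not bring a signal.

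Then I'll read the controls. If human enzyme cuts only gelatin, I'll check the collagen and the reader. If mouse wild type cuts neither substrate, I'll reactivate or replace it. If it cuts collagen at one of the doses, I'll compare the mutants at that dose. If it cuts only gelatin, I'll move the whole panel to gelatin.

Finally, working where rate is proportional to dose, I'll calculate (sample slope − blank slope) / enzyme concentration for each protein and divide by the wild-type value. If I end up on gelatin, I'll head the table "Relative gelatin cleavage" and score no mutant as defective from a flat collagen trace.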